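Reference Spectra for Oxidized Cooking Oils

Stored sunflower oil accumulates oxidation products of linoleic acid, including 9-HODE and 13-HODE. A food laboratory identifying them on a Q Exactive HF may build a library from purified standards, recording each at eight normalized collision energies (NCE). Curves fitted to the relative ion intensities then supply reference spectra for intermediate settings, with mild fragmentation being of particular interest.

Analysts usually seek mild conditions by bunching settings near NCE 10, but this tends to fill the library with copies. Such ions often fragment almost identically on the HF until about 18.

That boundary is approximate, so verify it with replicate spectra at 10, 18 and 20. Add lower settings if the first two differ, and look higher if all agree. Otherwise, let 10 represent the whole flat region and use 18, 20, 22, 24, 27, 32 and 40 for fitting. Generate library predictions only above the boundary.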